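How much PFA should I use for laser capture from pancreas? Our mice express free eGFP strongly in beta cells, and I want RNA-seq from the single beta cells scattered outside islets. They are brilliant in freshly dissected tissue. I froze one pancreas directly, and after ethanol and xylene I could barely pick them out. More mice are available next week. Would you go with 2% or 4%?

Your eGFP is free in the cytoplasm and was bright before freezing. Soluble eGFP often looks weak in plain frozen sections, but that does not mean it needs crosslinking. Either PFA concentration would cost you RNA, so first try sucrose with no fixative at all. It may reduce freezing damage and leakage, although the mechanism is unproven.

Take one new mouse, since this is not a rescue for the organ you already froze. Run 20 ml of PBS through the circulation, follow with 20 ml of 20% sucrose in PBS, and soak the pancreas overnight in 30% sucrose in the fridge. Freeze it in isopentane at −40 °C and section at 8 µm. Take frozen slides directly through 70%, 95%, 100% and 100% ethanol, a minute apiece, then xylene twice for five minutes. Allow at least an hour under vacuum before judging visibility.

Mouse brain can give a RIN above 8 this way, but pancreas is far richer in RNases and may not tolerate the soak. Measure RIN on your pilot slide's leftovers before committing more animals.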